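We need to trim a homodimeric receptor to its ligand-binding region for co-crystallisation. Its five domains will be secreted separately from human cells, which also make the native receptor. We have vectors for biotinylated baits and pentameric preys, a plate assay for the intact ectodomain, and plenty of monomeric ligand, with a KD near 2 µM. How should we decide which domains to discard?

Missing mammalian glycosylation is the usual fear with recombinant fragments, but your human cells take care of that. I'd think harder about rejecting parts of a two-chain assembly because they give no signal. Once separated, a part may keep its binding site and still escape a particular assay, perhaps through lost pairing or losses during washing.

If your existing plate assay made the decision, you might throw out the very domain you want, infer an extended site, and struggle to crystallise a needlessly long, flexible construct. Swapping bait and prey wouldn't protect you. A domain can be negative both ways round and still have roughly intact affinity by surface plasmon resonance (SPR), though nobody knows how common this is.

So choose by SPR on all five. Load the biotinylated domains and intact ectodomain onto streptavidin in amounts equimolar with about 150 response units of tag-only reference. Inject freshly gel-filtered ligand from 0.2 to 20 µM at about 20 µl/min, and fit the reference-subtracted plateaus. A domain that saturates with a KD near the intact value is your crystallisation candidate. Consider longer or dimerised constructs only if all five fail there too, after checking their folding and oligomeric state.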